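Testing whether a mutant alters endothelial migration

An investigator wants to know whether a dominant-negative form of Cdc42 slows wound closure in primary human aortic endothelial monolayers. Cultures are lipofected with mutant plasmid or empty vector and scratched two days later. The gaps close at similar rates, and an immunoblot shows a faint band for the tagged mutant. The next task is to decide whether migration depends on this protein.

The usual approach compares closure rates directly, but a scarcely expressed mutant can look inactive whatever its function. Expression must be secured first. Loading more plasmid is undependable, since DNA sensing in these cells likely represses the transgene through TBK1 and IKKε.

Repeat the lipofection in complete medium with 2.5 µg DNA per million cells, adding the TBK1/IKKε inhibitor MRT67307 at 5 µM just beforehand. Rinse off the complexes within 4 hours and **restore the inhibitor at 5 µM until about 24 hours**, because the initial exposure alone achieves nothing. Then wash it out and scratch at about 48 hours. Protein should be roughly four to five times more abundant and persist through that drug-free day.

Empty-vector monolayers need the same DNA dose and inhibitor schedule. Confirm the increase against an inhibitor-free transfection, and count tag-positive cells, since a stronger band does not show that enough cells express the mutant to slow a whole monolayer. Recovery from the drug is not firmly established, so check that controls remain viable and migrate normally before interpreting the mutant.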